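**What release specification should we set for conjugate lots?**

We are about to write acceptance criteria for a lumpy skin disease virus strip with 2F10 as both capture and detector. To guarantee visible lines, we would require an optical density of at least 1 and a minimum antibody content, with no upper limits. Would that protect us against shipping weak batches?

**Best answer:** No, it could pass your weakest lots. On this strip, richer coating or more gold can dim the line. Same-antibody behavior varies by lab, so derive limits from your own measurements. Vary loading (0.5–2 times the salt-stabilizing minimum) jointly with optical density (about 0.5–8), holding volume constant and including blanks and weak positives. If a pair recognizing separate epitopes leaves blanks clean, switch to it and map it likewise. Then set both upper and lower limits around the region with strong lines and clear blanks.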